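A splicing reporter is meant to tell you whether a short sequence changes where RNA is cut. You compare your candidate with a neutral insert. But that insert can contain an overlooked motif that suppresses a splice site, and then real suppressors seem to do nothing.

Fly researchers silence neurons with tetanus toxin and use an inactive version as their control. That version can weaken behavior too, possibly through indirect toxicity, so the total deficit looks smaller. Both yardsticks have already moved in the treatment's direction.

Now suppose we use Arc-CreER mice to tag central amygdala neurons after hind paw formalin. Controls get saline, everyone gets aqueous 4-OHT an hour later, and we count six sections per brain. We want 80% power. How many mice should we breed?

That depends on the gap between groups, and saline is our doubtful insert. Handling and puncture activate this region, so early dosing probably raises control counts. We would breed extra animals to detect a gap we had narrowed ourselves.

Unlike an insert, this control has an activity that fades. In FosTRAP mice, preliminary evidence puts saline labeling above baseline at two hours and near it at five, while formalin labeling persists. Arc may follow another clock. So pilot both delays, with a 4-OHT-only group, expecting five hours to give better contrast. Then calculate your numbers from the difference and the between-mouse variance at the delay where saline approaches baseline and formalin stays high.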